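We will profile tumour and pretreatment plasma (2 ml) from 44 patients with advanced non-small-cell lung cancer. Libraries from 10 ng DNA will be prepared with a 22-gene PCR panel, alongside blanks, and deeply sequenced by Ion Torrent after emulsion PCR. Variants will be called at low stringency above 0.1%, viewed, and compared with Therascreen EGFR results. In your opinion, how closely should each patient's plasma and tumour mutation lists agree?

Let's count molecules first. Our 10 ng holds about 3,000 haploid genomes, and perhaps a third of the fragmented plasma copies span an amplicon. At 0.1%, we have only one to three mutant templates, however deeply we sequence. Patients shedding little tumour DNA will therefore lose real mutations.

Now we put the noise beside that. Without molecular barcodes, PCR and Ion Torrent errors reach roughly 0.1 to 1% at troublesome positions, especially homopolymers. Across roughly 10,000 bases, even one position in a thousand surviving our filters gives ten false calls, against perhaps one to three true mutations. Viewing removes obvious artefacts, but early PCR errors look genuine. Blanks lack template to miscopy, and Therascreen checks only selected EGFR variants. Heterogeneity and blood cell clones add real differences, but probably fewer.

So we should expect poor agreement between the full lists, with many low-frequency, plasma-only calls that are mostly artefacts. Established drivers should agree much better, with roughly 60 to 80% of tumour drivers recovered in plasma. We should set position-specific thresholds using healthy donor plasma, sequence matched white cells, and confirm calls below about 1 to 2% by digital PCR or an independent barcoded library before calling them heterogeneity.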